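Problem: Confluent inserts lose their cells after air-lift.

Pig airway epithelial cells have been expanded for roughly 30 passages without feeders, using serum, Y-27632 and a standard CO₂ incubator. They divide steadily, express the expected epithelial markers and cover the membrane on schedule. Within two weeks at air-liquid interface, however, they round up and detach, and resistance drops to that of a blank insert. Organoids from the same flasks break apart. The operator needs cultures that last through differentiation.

Likely cause: The cells were expanded for too long at ambient oxygen. This leaves growth, morphology and routine markers looking normal, and shows itself only during differentiation. The timing makes it tempting to adjust the inserts, but neither low oxygen nor Y-27632 at that stage rescues them.

Remedy: Replace the stock as follows.

1. Isolate fresh cells and keep them at 2% O₂, 5% CO₂, balance nitrogen, humidified at 37 °C throughout expansion. This is the essential change.
2. Continue using collagen I and serum-containing medium with 10 µM Y-27632.
3. Seed 200,000 cells/cm² and lift at confluence, two to four days later.
4. Differentiate at ambient oxygen with Y-27632 still present, since late-passage layers generally develop gaps without it.

Verification: Follow pilot inserts from every donor for at least three weeks. Resistance can hold above 1,000 Ω·cm², although cilia and mucins will be sparser than at early passage. The supporting evidence is limited, and the passage at which failure begins is unknown, so test the passage you will actually use.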